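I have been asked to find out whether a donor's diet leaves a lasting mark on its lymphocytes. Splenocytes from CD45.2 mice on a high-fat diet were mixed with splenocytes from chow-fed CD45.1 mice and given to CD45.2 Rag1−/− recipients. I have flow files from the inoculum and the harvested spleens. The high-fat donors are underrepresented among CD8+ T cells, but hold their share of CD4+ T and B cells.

Diet and strain changed together here. Even untreated CD45.1 CD8+ cells can win two- to tenfold in these hosts while other lineages stay even, so those lineages cannot reassure me. I need a repeat that includes chow-fed CD45.2 littermates against the same competitors, matching hosts, sex, dose and harvest day. For each recipient, I will divide the CD8+ CD45.2/CD45.1 ratio at harvest by its input value and take log2. The high-fat mean minus the chow mean estimates the diet effect. Until then, I will call the skew confounded with congenic background.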